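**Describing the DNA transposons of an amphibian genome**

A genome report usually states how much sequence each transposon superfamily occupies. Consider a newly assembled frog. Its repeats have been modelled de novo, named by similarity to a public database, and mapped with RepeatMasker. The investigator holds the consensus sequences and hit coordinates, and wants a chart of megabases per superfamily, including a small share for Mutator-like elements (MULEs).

Establish each family's identity before adding up its bases. A de novo library can inherit mistakes from the database that named it, and every hit then carries the mistake. An entire slice of the chart may rest on one misnamed sequence. Vertebrate MULEs are particularly doubtful, although this implies no error rate for other superfamilies.

1. Compare six-frame translations of each consensus with independently trusted transposases from diverse MULE clades, hAT, P and other superfamilies.
2. Add candidates to a curated DDE domain alignment using MUSCLE profile alignment. This is the decisive test: the three catalytic residues and neighbouring conserved blocks should line up. Inverted repeats or a zinc finger are insufficient.
3. Place ambiguous but alignable candidates in a maximum-likelihood tree.
4. Seek overlooked families by tBLASTn, with one transposase per clade, and test them likewise.
5. Confirm that known, divergent MULEs withheld from the references pass.

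Chart the validated families, together with nonautonomous relatives sharing their termini and target site duplications. List the remainder separately. Where nothing qualifies, report "none confirmed" and footnote the raw total, since decayed members may still exist.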